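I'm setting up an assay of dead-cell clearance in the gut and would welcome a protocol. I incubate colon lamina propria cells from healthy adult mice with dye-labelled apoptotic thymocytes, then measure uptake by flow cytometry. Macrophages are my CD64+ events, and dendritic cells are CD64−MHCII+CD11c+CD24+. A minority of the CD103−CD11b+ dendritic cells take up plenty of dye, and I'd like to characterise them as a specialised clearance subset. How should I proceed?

Establish what those cells are first, because they may be macrophages. The colon holds an avidly phagocytic population that carries your dendritic cell (DC) markers yet has no CD64, F4/80, CD88 or CX3CR1. Expect around three in ten cells in your gate to express CD14. That fraction includes both these macrophages and authentic DCs, so simply discarding it would leave a DC subset untested.

Repeat the assay with antibodies to CD14 and CD26, each in its own channel. After removing Ly6C+, CD64+ and CD88+ cells, display your CD103−CD11b+ population on those two axes. Alongside staining controls, use CD103+ DCs to locate CD14−CD26+ and ordinary macrophages to locate CD14+CD26−.

Now score uptake separately in CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− atypical macrophages. If the dye concentrates in the last group, attribute the clearance to macrophages.

This classification comes from a single laboratory and awaits lineage tracing, so sort some cells and examine them. The macrophages should be vacuolated, whereas both CD26+ populations should look dendritic.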